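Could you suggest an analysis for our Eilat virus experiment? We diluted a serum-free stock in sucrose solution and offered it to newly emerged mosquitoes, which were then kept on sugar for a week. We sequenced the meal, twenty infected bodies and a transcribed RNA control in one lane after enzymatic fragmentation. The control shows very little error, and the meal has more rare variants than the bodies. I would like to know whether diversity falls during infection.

Your virus was delivered in sucrose, so the input RNA never contacted blood. A meal baseline becomes suspect when blood may have oxidized its RNA, adding rare G>U calls that the mosquito samples lack. That cause is absent here, and you can use your meal as it stands.

Call variants separately at matched depth, setting the error threshold from your RNA control. Calculate 1 − Σp² at each site, where p is each allele's frequency, and average across the genome. Consistently lower values in bodies support a real loss of diversity during infection.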